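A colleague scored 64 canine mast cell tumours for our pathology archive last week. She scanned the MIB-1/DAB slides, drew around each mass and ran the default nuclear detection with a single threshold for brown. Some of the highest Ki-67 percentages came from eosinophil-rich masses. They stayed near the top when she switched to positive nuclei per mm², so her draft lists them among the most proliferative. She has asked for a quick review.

That ranking may partly reflect eosinophils, which often pick up weak, nonspecific DAB and get counted as proliferating. Dividing by area leaves them in the count.

She should grade nuclei by central DAB intensity and report strongly positive nuclei per mm² of tumour. A starting limit is below 70 on a scale from 0 (darkest) to 255, adjusted until overlays exclude recognisable granulocytes but retain clearly labelled tumour nuclei. This appears to reduce the bias, although tumour specificity is unproven without double labelling. Markedly inflamed cases should still be flagged as unreliable.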